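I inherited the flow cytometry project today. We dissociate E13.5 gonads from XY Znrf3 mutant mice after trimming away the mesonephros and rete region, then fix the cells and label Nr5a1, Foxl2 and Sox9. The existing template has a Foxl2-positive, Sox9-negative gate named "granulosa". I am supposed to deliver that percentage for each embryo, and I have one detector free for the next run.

That gate will also catch feminised supporting-like cells. They expand in these mutants and seem to reach the poles, so trimming won't remove them all. I'll give the free detector to Pax8 and gate from negative-control background, since those with most Foxl2 have least Pax8. I'll report the gate as a percentage of gonadal somatic cells both with and without Pax8-positive events. Even the negatives are only candidates, because this panel is unvalidated and no known marker splits the types cleanly. Before claiming true granulosa proportions, I need single-cell transcriptomes from individual gonads.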